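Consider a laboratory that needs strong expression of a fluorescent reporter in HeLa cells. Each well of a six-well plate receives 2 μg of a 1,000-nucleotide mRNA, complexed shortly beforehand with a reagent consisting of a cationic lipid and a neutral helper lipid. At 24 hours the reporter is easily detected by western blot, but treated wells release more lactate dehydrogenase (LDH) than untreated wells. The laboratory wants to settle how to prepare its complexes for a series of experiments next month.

The carrier here is made entirely of lipid, so the complexes should be prepared fresh, as the manufacturer directs. Deliberate storage is worth considering when an amphipathic peptide such as WRAP5 carries mRNA at a membrane-damaging dose. Such particles can become gentler after a month at 4 °C while still expressing well, possibly because less peptide remains free. This mixture contains no peptide, and that behavior should not be assumed for lipids.

Optimize by ordinary titration.

1. Prepare fresh complexes at several mRNA doses and at several lipid-to-mRNA ratios within the recommended range.
2. Keep cell density, complexing time and exposure time constant, and include untreated, reagent-only and fully lysed wells.
3. Measure LDH at 24 hours and calculate percent toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated).
4. Compare reporter levels on a single blot.

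Adopt the least damaging condition that supplies enough protein, and mix it anew on each day of next month's series.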